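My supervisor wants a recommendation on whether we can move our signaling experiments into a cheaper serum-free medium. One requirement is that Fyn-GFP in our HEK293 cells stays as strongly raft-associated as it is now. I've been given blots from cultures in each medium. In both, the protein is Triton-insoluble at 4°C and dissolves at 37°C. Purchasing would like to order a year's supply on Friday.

A quick approval would mistake two saturated readings for equivalent membranes. Fyn could be held far more weakly in the new medium and still pellet at 4°C, while 37°C would release it either way.

Before recommending anything, I want an extraction partway between. Using our current medium, I'll scan around 20°C for the onset of solubility, as that figure isn't well established across cell types. With the temperature decided, I'll treat at least three independent cultures from each medium with temperature-matched 1% Triton X-100 for 10 minutes in a controlled block. Cold, warm and cytosolic GFP controls will accompany them.

My deciding number is the pellet band divided by the soluble band, after subtracting background, at that middle temperature. I'll use Welch's t-test and inspect the confidence interval, because a noisy, nonsignificant result can't justify switching.

If the ratio clearly falls, I'll advise against the order, though I won't know the mechanism. If any plausible drop is acceptably small and microscopy shows normal localization, the medium passes on this proxy for raft association.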